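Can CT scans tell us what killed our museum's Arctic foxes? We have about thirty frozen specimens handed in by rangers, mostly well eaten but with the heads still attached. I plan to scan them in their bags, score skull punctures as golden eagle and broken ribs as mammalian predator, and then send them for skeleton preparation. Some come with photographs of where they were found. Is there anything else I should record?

Yes, look inside every mouth before those heads are cleaned. A fox may bite an attacking eagle, and the feathers can remain long after the killing wounds have been eaten. A routine scan can easily miss them, and preparation will destroy them.

Your bone scores could also turn eagle kills into mammal kills. Eagles can kill Arctic foxes without piercing the skull, and can sever ribs while eating. I would work through each specimen as follows.

1. Record the jaw position before disturbing the head, using the field photographs where possible. Closed jaws make it less likely that anything entered after death or in the bag. Thaw enough to open them, and examine the teeth, cheeks, tongue and back of the throat.
2. Photograph any feathers untouched, then take them out with clean forceps. Keep them dry and separate from loose feathers in the bag. Retain foreign hair as well, though its worth is unproven.
3. Take DNA samples from wound margins, then skin the head, neck and forequarters. Study the upper neck and shoulders, turning over every flap, for punctures with bleeding around them. Separate talon wounds from the paired holes and crushing left by canines.
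4. Now assess the skull and ribs, where your scans will help. Check cut ribs for tooth marks, remembering that such damage identifies only a feeder.
5. Get the feathers identified by your bird specialist or by DNA, because prey and scavenging corvids supply feathers too.

Score talon wounds with hemorrhage as eagle predation. Eagle feathers inside the mouth make it probable, provided nothing points to a different killer. Feeding damage alone leaves the cause undetermined. A featherless mouth doesn't exclude an eagle, and a fat fox wasn't necessarily killed by a predator.

Publish your counts both including and excluding the probable cases. These criteria come from very little material and haven't been tested against mammal kills or scavenged bodies, so compare your verdicts with any tracks, struggle marks or camera images the rangers recorded.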